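A metabolomics analyst would naturally assume that peaks under the default intensity threshold are noise. From my reading, on some instruments they include the weak companion ions needed to work out a compound's mass. The fix is to switch off the filter and check that known compounds regain their companions.

A bacteriologist might equally assume that a missing DNA fingerprint means a bad preparation. Yet certain *Listeria innocua* clones consistently resist one typing enzyme, possibly because of methylation, and discarding them hides long-term factory residents. In each case, the rubbish pile holds a particular kind of real observation.

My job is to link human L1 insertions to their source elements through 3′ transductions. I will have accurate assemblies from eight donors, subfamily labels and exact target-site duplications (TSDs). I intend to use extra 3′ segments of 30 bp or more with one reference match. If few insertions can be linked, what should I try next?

I also have automatic rejection ahead of inspection, which will keep losing the same kinds of case however much data I add. Tiny segments would be my weak ions, and multiply mapping ones my untypeable clones. I might call insertions untraceable while holding the evidence of their parentage.

In SVA elements, which are copied by L1 machinery, real transductions can be about 9 bp, often just the source's TSD, and sibling copies spoil unique mapping. For L1 I will treat that as a suspicion. Merely disabling the filter won't settle it, since nine bases match all over a genome. I will shortlist parents by shared variants and compare each short segment with the bases right after their tails. Real transductions should match there more often than in unrelated flanks. For longer segments, I will eliminate hits bearing a poly(A) tail or enclosed with an element in one TSD pair, then check the remaining locus in chimpanzee.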